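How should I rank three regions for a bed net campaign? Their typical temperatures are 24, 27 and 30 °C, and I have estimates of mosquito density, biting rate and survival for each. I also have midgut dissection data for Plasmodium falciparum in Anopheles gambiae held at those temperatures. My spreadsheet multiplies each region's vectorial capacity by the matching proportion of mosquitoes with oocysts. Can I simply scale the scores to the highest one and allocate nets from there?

Fix the hottest region's score first, because it could be about sevenfold too high, which may reorder your list.

Midgut counts record only the losses that occur up to establishment. Heat also stops established infections from delivering sporozoites to the glands. In this laboratory pairing, almost all oocyst carriers become gland-positive in moderate warmth, but the share drops sharply past 28 °C, to roughly 14% at a steady 30 °C.

Add a column for this conversion probability and multiply it into each score. Use about 1 for the two cooler regions and about 0.14 for the hottest. If half the mosquitoes had oocysts at 30 °C, for instance, about 7% of survivors would eventually be infectious. You are not counting heat damage twice, because the new factor applies only to mosquitoes that already have oocysts. Keep incubation and survival as their own terms.

Then vary both prevalence and conversion to see whether the ranking holds. Support for the 30 °C figure is limited, and outdoor temperatures fluctuate, so get local gland dissections before cutting any region's nets.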